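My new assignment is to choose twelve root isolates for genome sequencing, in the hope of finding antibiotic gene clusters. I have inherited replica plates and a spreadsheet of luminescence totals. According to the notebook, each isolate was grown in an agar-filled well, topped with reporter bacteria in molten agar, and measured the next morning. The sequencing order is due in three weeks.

Ordinarily I'd sequence the twelve dimmest, but that could favor good competitors while missing producers whose antibiotics never reach the overlay's shining edge. I have time to regrow the replicas and apply the reporter in liquid medium, which avoids that refuge. At 24 and 48 hours, I'll keep only isolates reading no more than four blank standard deviations above the average reporter-free blank. Known producers and nonproducers will show whether this works with our reporter. Darkness can't rank potency, so independent confirmation will decide which candidates get sequenced.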